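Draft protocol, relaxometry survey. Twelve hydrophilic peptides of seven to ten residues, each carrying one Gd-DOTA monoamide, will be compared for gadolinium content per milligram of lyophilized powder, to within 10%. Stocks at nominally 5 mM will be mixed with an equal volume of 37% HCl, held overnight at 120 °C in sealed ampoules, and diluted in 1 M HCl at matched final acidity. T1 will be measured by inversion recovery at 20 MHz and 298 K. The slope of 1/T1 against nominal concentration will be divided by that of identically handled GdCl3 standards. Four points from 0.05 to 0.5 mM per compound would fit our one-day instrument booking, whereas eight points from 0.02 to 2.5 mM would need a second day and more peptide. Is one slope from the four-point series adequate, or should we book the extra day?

The first thing to settle is whether your short range gives enough signal. Free Gd(III) has a typical relaxivity near 13 per mM per second under these conditions, so your points add about 0.65 to 6.5 per second to a background near 0.4. Assuming 2% error per point, the slope is good to roughly 2 to 3%, and its ratio to the standard to about 4%. Even powder with half the nominal gadolinium would give ample signal.

That leaves out errors shared by a whole series. Incomplete release would matter, since the chelate has roughly a third of the free ion's relaxivity, and about 15% surviving would use up your tolerance. But DOTA monoamides lose gadolinium by acid catalysis, and a night in 6 M HCl at 120 °C should cover many half-lives. Rebinding is negligible in molar acid, where the ligand and amino acids are protonated, and a few millimolar of hydrolysate will barely change viscosity. Acid and chloride effects cancel against your matched standards.

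Weighing and stock preparation also affect every point equally, so eight dilutions of the same digest would do nothing for them. Water and counterions in the powder are simply part of the per-milligram quantity you want.

Could the wider range reveal something else? There is little reason for curvature with a dilute free ion, and the 0.02 mM point adds only about 0.26 per second. The 2.5 mM point is undiluted digest in about 6 M acid, so it could not match the others unless you raised the acidity of them all. You would spend a day and more peptide improving an error that is already small enough.

I am confident that one slope is adequate for 10%. Run the four-point series as drafted and keep the one-day booking.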